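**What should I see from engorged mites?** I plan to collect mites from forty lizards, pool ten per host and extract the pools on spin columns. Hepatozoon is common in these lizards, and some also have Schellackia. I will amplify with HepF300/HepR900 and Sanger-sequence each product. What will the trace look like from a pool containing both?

**Best answer:** You are passing a mixture through one copying step and expecting the output to mirror the input. Recovery often depends on sequence, so the same members go missing on every attempt. Bacterial genomes assembled from short reads show a similar pattern: they look nearly complete, yet lack many transfer RNA genes because the repeats containing them drop out at any depth.

Your seemingly complete result would be a tidy chromatogram. In reptile blood, these primers prefer eimeriorinids such as Schellackia, even though Hepatozoon was their intended target. I would therefore suspect that mixed pools will often read as pure Schellackia, making Hepatozoon seem rarer in mites than it is. Parasite ratios may differ in mites, so check by adding known mixtures to parasite-free mite extract.

A Schellackia read leaves that pool's Hepatozoon status open. Keep some extract and run a hemogregarine-specific PCR, such as HEMO, sequencing the products to confirm identity. Report Hepatozoon as not detected in those pools only if that test is negative too.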